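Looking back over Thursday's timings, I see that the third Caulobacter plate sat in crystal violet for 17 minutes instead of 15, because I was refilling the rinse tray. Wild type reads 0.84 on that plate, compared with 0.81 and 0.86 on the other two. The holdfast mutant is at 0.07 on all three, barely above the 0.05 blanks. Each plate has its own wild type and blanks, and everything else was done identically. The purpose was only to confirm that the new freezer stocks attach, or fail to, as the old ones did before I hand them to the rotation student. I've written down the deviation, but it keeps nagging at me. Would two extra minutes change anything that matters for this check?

No, two extra minutes won't change anything that matters here. Crystal violet staining has largely levelled off by 15 minutes, and your third wild type, at 0.84, sits between the other two. That plate also has its own controls, which had the same extra time.

The result is clear on all three plates: the wild type attaches, and the holdfast mutant is essentially at background. You would reach the same conclusion without the third plate.

Your note is all the deviation needs, and there's no reason to repeat the assay. Go ahead and give the stocks to the rotation student.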